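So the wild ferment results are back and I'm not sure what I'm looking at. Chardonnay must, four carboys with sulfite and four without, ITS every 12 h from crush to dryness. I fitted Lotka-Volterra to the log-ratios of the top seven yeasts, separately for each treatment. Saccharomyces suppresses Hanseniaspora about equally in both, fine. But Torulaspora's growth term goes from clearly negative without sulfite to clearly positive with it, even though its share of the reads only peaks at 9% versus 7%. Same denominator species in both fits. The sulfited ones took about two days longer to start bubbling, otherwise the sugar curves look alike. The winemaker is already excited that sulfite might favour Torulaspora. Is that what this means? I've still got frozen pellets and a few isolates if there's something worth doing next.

Not on this evidence. My best bet is a fitting artefact. Log-ratio Lotka-Volterra assumes a constant total population, but yeast numbers climb by orders of magnitude after crush, probably later with sulfite. Growth terms may absorb that change and become unreliable while interactions, like your Saccharomyces effect, hold up fairly well.

The term is also Torulaspora's growth minus the denominator's, so it can flip simply because sulfite hurts the denominator, especially a sensitive non-Saccharomyces yeast. The two-day delay could contribute too, since Lotka-Volterra has no lag phase. A peak of 9% versus 7% may be within carboy variation.

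First, plot Torulaspora against Saccharomyces and a couple of other yeasts as log-ratios for each carboy. Then refit with another denominator, with the lag trimmed, and leaving out one carboy at a time. If the flip disappears, it depended on the reference, timing or one vessel.

The pellets can settle it, provided they came from known volumes. Run total fungal qPCR across each ferment and divide the totals by their overall mean. A variance near or above 1 is a rough warning against interpreting your current growth terms. Either way, refit on totals multiplied by read share and see whether the flip survives.

Plot those abundances, or run Torulaspora-specific qPCR, for about six early timepoints per carboy. Faster increase or a higher absolute peak with sulfite would support a real benefit, although DNA from killed cells can blur early samples. If your isolates include Torulaspora and the denominator, grow each in sterile must with and without your sulfite dose, at matched pH, and count colonies.

For now, I'd tell the winemaker that Torulaspora may tolerate sulfite better than some competitors, but you haven't shown that sulfite produces more of it.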